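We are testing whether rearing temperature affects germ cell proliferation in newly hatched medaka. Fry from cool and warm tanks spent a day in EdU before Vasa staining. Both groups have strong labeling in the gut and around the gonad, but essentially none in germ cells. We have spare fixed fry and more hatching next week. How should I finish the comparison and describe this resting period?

First establish whether the cells are resting. In larval zebrafish, germ cells can increase in number yet remain negative after an EdU bath that labels most adjacent somatic cells. Poor incorporation is only a suspected explanation, findings vary among labs, and medaka may behave differently. Even so, your gut signal cannot vouch for the germ line.

Count all germ cells per gonad every two days across your labeling window. If numbers climb while labeling stays at zero, EdU has failed.

Meanwhile, stain spare fry for Vasa and phospho-histone H3, a mark the cells make themselves. Develop the latter with an HRP secondary and fluorescent tyramide, optimizing against a no-primary control and then fixing the conditions. Include germ cells whose whole nucleus stains, as restricting yourself to obvious mitotic figures loses prophase and can make the marker seem too rare.

Compare 100 × positive germ cells / total germ cells per gonad as a relative index. Match fry by developmental stage, because temperature changes how quickly they develop.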